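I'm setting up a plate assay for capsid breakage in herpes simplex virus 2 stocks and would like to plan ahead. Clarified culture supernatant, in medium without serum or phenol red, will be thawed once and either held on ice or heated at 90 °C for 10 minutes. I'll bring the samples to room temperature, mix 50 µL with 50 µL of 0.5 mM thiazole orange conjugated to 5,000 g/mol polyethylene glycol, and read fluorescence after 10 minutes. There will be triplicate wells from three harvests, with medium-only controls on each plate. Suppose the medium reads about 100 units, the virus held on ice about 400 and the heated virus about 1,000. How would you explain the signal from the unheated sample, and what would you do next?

Thiazole orange lights up on binding accessible DNA or RNA, and the polymer keeps it out of closed particles. Could it slip through transient capsid pores? A 5,000 g/mol PEG coil is roughly 4 to 5 nm across, larger than the capsid's narrow channels, and intact virions also have an envelope. Appreciable entry within 10 minutes is implausible, and the rise on heating fits a protected pool becoming exposed.

Clarified supernatant, however, contains nucleic acid from lysed cells, unpackaged viral genomes and particles damaged during harvest or thawing. After blank subtraction, you have 300 units against 900, so a third of the heated signal is already accessible, although that doesn't mean a third of the capsids are broken.

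The unheated signal is therefore best explained by nucleic acid already outside intact capsids. Next, treat an aliquot with DNase and RNase, stop the DNase with EDTA, and repeat the ice and heat comparison alongside mock-infected supernatant. Expect the unheated reading to fall towards the blank while a heat-dependent increase remains.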